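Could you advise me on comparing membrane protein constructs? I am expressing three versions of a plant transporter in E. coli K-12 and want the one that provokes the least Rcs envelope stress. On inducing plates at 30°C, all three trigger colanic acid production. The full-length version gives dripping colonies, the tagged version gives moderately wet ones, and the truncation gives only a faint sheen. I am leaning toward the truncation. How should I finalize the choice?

Choosing the driest colonies could select your most stressed cells. Wetness can mainly reflect shed polymer, so anchored capsule may conceal strong activation. Evidence for this is limited, so measure the order rather than reversing it.

Grow matching induced broths and sample exponential and stationary phases. Before harvesting, spin 1 ml at 3,300 × g for 10 minutes. If the liquid stays cloudy, extract RNA from whole culture to retain encapsulated cells. Measure wza and rprA by RT-qPCR, normalize to 16S rRNA and then the empty-vector parent, and choose the lowest.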